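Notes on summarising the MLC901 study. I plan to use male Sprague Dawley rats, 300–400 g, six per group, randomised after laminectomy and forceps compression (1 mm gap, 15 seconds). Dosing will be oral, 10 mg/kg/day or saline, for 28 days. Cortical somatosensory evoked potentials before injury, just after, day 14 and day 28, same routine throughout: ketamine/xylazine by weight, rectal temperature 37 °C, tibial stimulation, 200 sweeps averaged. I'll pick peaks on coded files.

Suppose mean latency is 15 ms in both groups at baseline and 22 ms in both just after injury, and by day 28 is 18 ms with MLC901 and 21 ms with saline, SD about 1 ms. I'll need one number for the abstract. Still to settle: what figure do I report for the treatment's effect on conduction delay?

I'll report that day 28 latency was 3 ms shorter with MLC901 than with saline (18 versus 21 ms; 95% confidence interval roughly 1.7 to 4.3 ms).

The groups start at the same baseline and acquire the same 7 ms delay after injury, so the final difference needs no adjustment for either. Saline rats remain 6 ms above baseline and treated rats 3 ms above it, meaning the residual delay is halved. I'll use milliseconds in the abstract because a percentage depends on the denominator chosen. With six rats per group and an SD of 1 ms, the standard error of the difference is about 0.6 ms.

Could the anaesthetic account for any of this? Ketamine/xylazine can alter evoked potentials, but both groups receive the same regimen equally often, with temperature held constant. To create the gap, it would have to shift latency by several milliseconds in one group only, and nothing here suggests that. Any shared shift cancels in the comparison, so 3 ms goes in the abstract.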